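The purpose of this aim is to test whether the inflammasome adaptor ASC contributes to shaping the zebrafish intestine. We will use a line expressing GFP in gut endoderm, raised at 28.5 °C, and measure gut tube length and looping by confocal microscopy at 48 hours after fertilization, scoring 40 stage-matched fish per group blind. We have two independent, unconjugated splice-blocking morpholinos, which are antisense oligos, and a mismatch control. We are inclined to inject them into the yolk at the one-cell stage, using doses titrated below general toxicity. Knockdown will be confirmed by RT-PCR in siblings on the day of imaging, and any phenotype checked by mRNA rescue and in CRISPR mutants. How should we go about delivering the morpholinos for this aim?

At 48 hours the gut is still within the usual working life of a morpholino, so my first question is whether a yolk injection reaches it. At the one-cell stage, cytoplasm streams from the yolk into the blastodisc, and the early blastomeres stay open to the yolk for several cleavages. With divisions about every 15 minutes, that leaves roughly an hour for a small, uncharged oligo to spread. Endoderm is specified hours later, from cells that already contain it, so no membrane needs crossing and no conjugate is required.

Dilution could matter, since one cell becomes tens of thousands. However, cleavage mostly partitions existing material, and the embryo is not yet feeding. A few nanograms at roughly 8,000 daltons is a few tenths of a picomole, which in about 200 nanoliters gives a concentration in the low micromolar range. Morpholinos resist nucleases, so even a severalfold fall should leave a useful amount. Looping takes place at around 26 to 30 hours, well before the usual fading at three to five days, and RT-PCR on imaging day tests the weakest point of the knockdown.

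Toxicity or delay could also mimic a short, poorly looped gut. A lag of a few hours would matter when looping itself takes only a few, but stage matching and titration address that directly. An off-target effect would then have to appear with both oligos, be absent with the mismatch, respond to rescue and recur in mutants, which is very unlikely. As for sensitivity, 40 fish per group gives a standard error on the difference of about 0.22 standard deviations, enough to detect a shift of around 0.6. If length varies by 10%, that is a 6% change.

I am confident that the delivery suits this tissue and time point. Go ahead as planned, injecting the unconjugated morpholinos into the yolk at the one-cell stage at your titrated doses.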